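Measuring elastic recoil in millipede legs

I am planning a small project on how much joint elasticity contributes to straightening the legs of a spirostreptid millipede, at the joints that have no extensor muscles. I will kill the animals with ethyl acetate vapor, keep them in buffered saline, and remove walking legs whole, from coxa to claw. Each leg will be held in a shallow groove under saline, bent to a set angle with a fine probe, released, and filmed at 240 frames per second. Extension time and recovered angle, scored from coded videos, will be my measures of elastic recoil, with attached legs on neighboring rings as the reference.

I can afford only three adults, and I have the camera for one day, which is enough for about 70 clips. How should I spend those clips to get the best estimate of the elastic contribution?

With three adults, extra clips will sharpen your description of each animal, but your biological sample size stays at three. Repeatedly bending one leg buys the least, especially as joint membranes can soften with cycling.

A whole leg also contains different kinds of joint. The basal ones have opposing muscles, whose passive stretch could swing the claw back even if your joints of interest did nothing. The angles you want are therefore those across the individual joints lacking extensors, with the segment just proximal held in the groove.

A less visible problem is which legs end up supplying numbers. If all of them are whole, can any tell you that the spring is in the joint? A narrow coxa could hold hemolymph inside even after removal. Bending would then squeeze that fluid, and its pressure could reopen the joint. Attached and detached legs might match beautifully with hardly any elasticity in either.

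Giving the fluid a free exit separates those explanations. I would take seven legs from each freshly killed animal and film each three times at the same bend: whole, after removing the coxa, and after cutting midway through the segments on either side of the chosen joint so that both ends are open. That uses 63 clips, leaving seven for attached references and botched releases.

Check that the membrane is undamaged, and count intact joints that stay bent as zero recovery so that you don't select only springy ones. Report recovered angle at a fixed time for each animal. Recoil that survives isolation is your evidence for elasticity, whereas recoil that disappears on opening was probably hydraulic.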